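Dear colleague,

A polymer can almost vanish from solution in a bottle of sludge while the microbes use little oxygen. The usual test scores all that missing carbon as biodegraded, although much is probably clinging to sludge or glass. Even an early check for sticking can pass, apparently because the sticky fragments form later.

Any total with a second source can flatter the first, even after a sensible precaution. That brings me to your plan.

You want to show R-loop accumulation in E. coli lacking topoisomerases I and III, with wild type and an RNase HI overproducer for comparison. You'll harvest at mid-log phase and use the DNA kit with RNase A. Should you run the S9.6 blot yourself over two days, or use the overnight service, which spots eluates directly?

Your spot is like the missing carbon, and its second source is double-stranded RNA, which S9.6 also recognises. RNase A is your sensible precaution, but it favours single strands. Direct spotting could therefore exaggerate the mutant's hybrids, even though real ones are there.

The RNA signal can also subside when RNase HI is overproduced, so a handsome rescue won't identify what you've detected. Run the blot yourself, which lets you digest first. Incubate two 300 ng aliquots of each sample with 2 units of RNase III, one with RNase H as well, for three hours at 37°C. Clean them up, spot them equally, and report only what RNase H takes away.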